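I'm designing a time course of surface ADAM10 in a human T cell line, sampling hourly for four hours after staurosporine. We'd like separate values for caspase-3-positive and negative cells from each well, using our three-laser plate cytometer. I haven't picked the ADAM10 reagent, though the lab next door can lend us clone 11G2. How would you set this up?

Your two gates will hold cells with quite different outer membranes, and any monoclonal sees just one small part of its target. If that part becomes sheltered in one population, the whole protein seems to have gone. Neuroscientists meet this with PSD-95: one clone makes autopsy brain look stripped of synapses while related clones still label them, possibly because a single site is altered or masked.

Your caspase-positive cells will display phosphatidylserine, so sheltering that accompanies this change would produce a convincing curve of ADAM10 "loss".

That is the trouble with 11G2. Apoptotic T cells turn almost negative even while ADAM10-dependent shedding increases, probably because the lipid brings the disintegrin domain, where it binds, too close to the membrane. It can't be your only measure of abundance.

Choose an antibody to another extracellular epitope. That could be masked too, so validate it against knockout cells and surface biotinylation of sorted populations. Stain cold and unfixed with a fixable viability dye, running 11G2 alongside, then fix, permeabilise and stain active caspase-3. Among dye-excluding cells, calculate each antibody's background-subtracted apoptotic-to-live ratio. Plot the validated one as abundance, and take a far lower 11G2 ratio as support for masking.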